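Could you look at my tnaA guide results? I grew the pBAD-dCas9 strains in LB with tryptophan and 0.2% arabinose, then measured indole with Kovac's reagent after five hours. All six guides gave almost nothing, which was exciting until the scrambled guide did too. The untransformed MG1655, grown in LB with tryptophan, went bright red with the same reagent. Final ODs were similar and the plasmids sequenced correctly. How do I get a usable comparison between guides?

Start by leaving out the arabinose. It is the likeliest culprit, and your MG1655 control did not get it. Expression of tnaA depends strongly on cAMP-CRP, and MG1655 metabolizes arabinose, so 0.2% can suppress indole production whatever the guide. You may not need it anyway, because uninduced pBAD can leak enough dCas9 for strong knockdown.

Leak varies with copy number, strain and medium, so check yours by growing plain MG1655, the scrambled strain and two or three likely strong guides with 0 and 0.2% arabinose in the same tryptophan medium, without glucose. If MG1655 loses its color with arabinose, you have your answer. If only the scrambled strain does, suspect dCas9 burden or that guide, and try another control guide. If it is negative even without arabinose, test the plasmid-free host it came from.

If the uninduced scrambled control is bright red and the guides reduce indole, compare all six without arabinose. Only if every guide is weak, titrate upward through 0.0002, 0.002 and 0.02%. Use the lowest dose that gives knockdown while preserving the scrambled signal, bearing in mind that low arabinose can induce only part of the population. If there is no such window, move to an araBAD deletion host such as BW25113, which cannot metabolize arabinose, or to aTc-inducible dCas9.

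For the comparison, measure supernatants against an indole standard curve, dilute into the linear range, and normalize to OD600. Run three biological replicates and express each guide relative to the identically grown scrambled control. Take an earlier sample too, since indole can plateau and hide differences between guides.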